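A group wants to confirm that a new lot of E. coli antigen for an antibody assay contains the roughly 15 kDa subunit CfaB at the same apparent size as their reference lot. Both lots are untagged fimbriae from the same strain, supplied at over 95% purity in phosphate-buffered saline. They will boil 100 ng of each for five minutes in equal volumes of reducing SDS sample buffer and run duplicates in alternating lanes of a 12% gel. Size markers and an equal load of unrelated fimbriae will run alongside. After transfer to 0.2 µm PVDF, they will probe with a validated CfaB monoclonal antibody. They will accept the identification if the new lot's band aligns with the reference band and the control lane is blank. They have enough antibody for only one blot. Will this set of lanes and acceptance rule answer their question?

CfaB subunits are held together tightly in fimbriae, so I need both lots to come apart into monomers before their positions mean anything. Boiling in SDS is the usual way to achieve that. Heat can also aggregate some proteins and keep them out of a gel, but that is chiefly a problem with very hydrophobic membrane proteins. For 100 ng of a fimbrial subunit heated for five minutes, I expect dissociation to dominate.

Could identical subunits run differently? Both lots are untagged, come from the same strain and enter the gel in the same buffer at the same small load. That leaves little scope for salt effects or overloading, and alternating duplicates will expose a slanting or curved run.

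Different sizes could also appear identical if both travelled with the dye front. A 15 kDa protein runs low on a 12% gel, but ordinarily remains resolvable, and the markers already included will show whether that region has separated before any antibody is spent. A denser gel would sharpen small differences, although the group is asking about apparent size, and no routine blot would exclude a change of a few residues.

Small proteins leave the gel readily and can pass through the membrane, which makes 0.2 µm PVDF a suitable choice. At this purity, 100 ng should be ample for a validated monoclonal. If transfer failed or the antibody did not recognise denatured protein, the reference would be blank too, so the rule could not produce a false acceptance. The equal load of unrelated fimbriae checks for indiscriminate binding, and the antibody's validation makes a contaminant at exactly the reference position a remote explanation.

I find nothing here that warrants redesigning their only blot. An aligned band near 15 kDa with a blank control would make me confident that the new lot contains CfaB at the same apparent size as the reference. The lanes and the acceptance rule answer that question, and I would run the experiment as it stands.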